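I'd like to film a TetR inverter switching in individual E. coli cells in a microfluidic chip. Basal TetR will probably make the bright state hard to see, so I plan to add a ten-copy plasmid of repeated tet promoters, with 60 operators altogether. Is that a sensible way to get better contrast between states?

Operator for operator, bare TetR sites shift E. coli circuit output more than whole promoters do. That is established in LB cultures, so include your promoter array at matched count to check it on the chip. Build 10, 30 and 60 bare operators with varied 10–30 bp spacers, no sigma factor binding elements and a trailing terminator. Image dose-responses beside empty-vector cells, watching cell-to-cell spread, which decoys generally increase. Excess sites cost sensitivity and eventually erase the contrast, so film with the shortest array that resolves both states.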